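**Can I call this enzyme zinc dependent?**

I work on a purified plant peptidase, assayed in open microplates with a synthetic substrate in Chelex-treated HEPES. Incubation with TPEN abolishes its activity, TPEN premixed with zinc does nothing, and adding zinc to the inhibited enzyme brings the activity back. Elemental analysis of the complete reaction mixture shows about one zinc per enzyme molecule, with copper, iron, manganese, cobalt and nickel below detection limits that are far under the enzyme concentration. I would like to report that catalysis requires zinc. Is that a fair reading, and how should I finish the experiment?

**Best answer**

Yes, that is a fair reading.

This kind of rescue becomes ambiguous when the sample contains copper, as cells and extracts do. In air, TPEN can strip even tightly bound Cu(I) by trapping it as Cu(II). Loading TPEN with zinc blocks that capture too, so rescue is expected whichever metal matters. In cells, you would run a membrane-permeant Cu(I)-selective chelator such as PSP-2, and its copper-loaded form, alongside TPEN.

Your elemental analysis settles that question. The complete mixture contains enough zinc to fill one site per enzyme and no meaningful amount of the other candidates. Your plates are open to oxygen, but there is no copper for TPEN to trap. A copper chelator would add nothing, so finish in the usual way:

1. Prepare matched reactions with vehicle, TPEN, and TPEN premixed with equimolar zinc. Keep the solvent concentration, pH and preincubation time the same, and include blanks without enzyme.
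2. Vary the TPEN concentration and preincubation time, since a buried metal can leave slowly. Measure initial rates within the linear range of the assay.
3. Take fully inhibited enzyme and remove the chelator and its bound zinc on a desalting column equilibrated in your treated buffer. Pass untreated enzyme through a separate column to control for handling losses.
4. Check that the stripped enzyme has lost its zinc and remains inactive.
5. Titrate in a high-purity zinc salt, from below one equivalent to a small excess. Avoid a large excess, which inhibits many zinc peptidases.
6. Repeat with independent enzyme preparations, and report activity per amount of protein together with the metal content.

If activity leaves and returns with zinc, report that the purified enzyme requires zinc for activity. Whether that zinc takes part in the chemistry or holds the fold together is a separate question.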